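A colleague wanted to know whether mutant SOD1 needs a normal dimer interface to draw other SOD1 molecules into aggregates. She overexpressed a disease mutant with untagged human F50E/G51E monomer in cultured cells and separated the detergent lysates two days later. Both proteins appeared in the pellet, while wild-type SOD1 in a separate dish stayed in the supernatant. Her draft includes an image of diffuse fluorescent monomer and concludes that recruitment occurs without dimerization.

No dish received the untagged monomer by itself. Wild type cannot fill that role, because F50E/G51E overexpressed for 48 hours in HEK293FT cells pellets roughly as heavily as the disease mutant A4V, despite folding almost normally in purified form. Her band could therefore have appeared without any recruitment. The image offers no protection, since fluorescent fusions of this monomer look soluble even though the untagged protein pellets.

She should repeat the fractionation with monomer alone, keeping the cells, expression level, timing and detergent unchanged, and include wild-type and A4V standards. For each, she should calculate an aggregation index as pellet signal divided by supernatant signal. Appearance in the pellet is a usable readout only if the monomer starts close to wild type.

If it starts high, she should compare indices with and without mutant at 24 and 48 hours. Subtracting a fixed background is unsafe because co-expression can change the solubility of both proteins. A shift would show influence, but her claim of shared aggregates would still need independent support.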